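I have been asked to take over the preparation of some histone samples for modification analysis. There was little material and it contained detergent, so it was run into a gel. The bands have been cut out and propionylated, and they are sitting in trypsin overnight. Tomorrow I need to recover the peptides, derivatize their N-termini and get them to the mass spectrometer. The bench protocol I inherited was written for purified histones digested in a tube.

My peptides will come from gel, so the usual hour with 1% phenyl isocyanate would leave some unlabeled and weaken the peaks I need. I cannot assume that waiting longer would be enough, so I will raise the concentration too. After extracting without formic acid, I will bring each sample to 10 µl at pH 8.5. In the hood, I will add 3 µl of fresh 5% (v/v) reagent in acetonitrile, then allow 90 minutes at 37 °C. These conditions come from one laboratory, so I will check a spare band for unlabeled peptides first.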